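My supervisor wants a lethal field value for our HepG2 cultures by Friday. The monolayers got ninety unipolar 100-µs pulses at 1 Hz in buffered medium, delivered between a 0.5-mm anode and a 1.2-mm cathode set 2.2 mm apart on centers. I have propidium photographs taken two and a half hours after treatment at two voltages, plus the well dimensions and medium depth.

A snap verdict of "long pulses, repeat everything" would throw away usable plates. Trains at 100 µs cause trouble when a thin cathode becomes sheathed in bubbles and diverts current. Ours is 1.2 mm wide, which already lowers its surface field. The photographs also fall after resealing and well before overnight regrowth could narrow the lesions. I will do the ordinary calculation.

First I simulate both electrodes in the filled well at 1 V. Next I find the lesion edge, moving out from the anode's center at a right angle to the electrode pair. I read the simulated field there, 5 µm off the bottom, and scale it by the voltage delivered. That product is the threshold for this pulse duration, count, and rate.

Not every lab gets consistent results this way, and the electrode sizes have only pilot support, so my routine checks stay. Both voltages should yield one threshold, and a replay over thermochromic film should show neither gas nor appreciable warming. I will also confirm our HepG2 staining time on spare wells.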